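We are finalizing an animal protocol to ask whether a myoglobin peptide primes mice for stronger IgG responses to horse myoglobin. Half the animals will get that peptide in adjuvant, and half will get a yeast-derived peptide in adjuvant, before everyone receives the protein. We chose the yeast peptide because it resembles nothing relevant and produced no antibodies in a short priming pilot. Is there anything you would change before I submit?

Yes, include a third arm that receives adjuvant without peptide, followed by the same myoglobin doses on the same days. A peptide can pass both your checks and still pull subsequent titers down by around half a log, which your design would credit to the myoglobin peptide. Support for this is sparse, so measure it in your system.

Compare all three arms on the log scale. Real enhancement puts the myoglobin peptide above both others. If only the yeast arm stands apart, and it is lower, your control suppressed the response.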